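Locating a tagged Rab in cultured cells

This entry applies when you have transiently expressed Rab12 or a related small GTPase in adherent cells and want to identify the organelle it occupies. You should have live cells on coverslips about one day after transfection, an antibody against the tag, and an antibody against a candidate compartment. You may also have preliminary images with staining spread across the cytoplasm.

Routine immunofluorescence fixes first and permeabilizes second, which traps soluble protein. For overexpressed Rab12, this cytosolic pool obscures the Golgi pool, and switching the tag to the opposite end does not help. The essential change is to open and wash the cells before fixation.

1. Prepare cold 1× and 5× buffer. The 1× recipe is 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate.
2. Include unextracted, untransfected and soluble GFP coverslips. These reveal the starting pattern, antibody background and completeness of washout, respectively.
3. Wash live cells twice with 1× to clear the medium. Pipette gently throughout, since unfixed cells detach easily.
4. Incubate on ice for 5 minutes with 40 µg/mL digitonin in 1×. Digitonin favors cholesterol-rich membranes, so it breaches the surface and mostly spares organelles.
5. Wash once with 1× to carry off released cytosol.
6. Soak for 5 minutes in 5×, then wash once with 1×. The salt is meant to loosen residual protein, although its necessity is unproven. Substitute 1× if your signal is lost.
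7. Preserve what remains with 4% paraformaldehyde for 15 minutes, and wash in PBS.
8. To limit background, block for 30 minutes in PBS with 0.2 M glycine, 2.5% fetal bovine serum and 0.1% Triton X-100.
9. Stain for the tag and a marker such as TGN46 to identify the compartment.

These settings rest on qualitative Rab12 imaging in HeLa cells, and experience elsewhere is mixed, so inspect your controls first. Lingering cytoplasmic GFP calls for stronger or longer digitonin treatment, while deformed organelles or cell loss call for less.

The images cannot establish normal prenylation, exclude other locations or measure the bound fraction in life. Omit extraction if ordinary fixation already resolves the membranes or you are studying the soluble pool.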